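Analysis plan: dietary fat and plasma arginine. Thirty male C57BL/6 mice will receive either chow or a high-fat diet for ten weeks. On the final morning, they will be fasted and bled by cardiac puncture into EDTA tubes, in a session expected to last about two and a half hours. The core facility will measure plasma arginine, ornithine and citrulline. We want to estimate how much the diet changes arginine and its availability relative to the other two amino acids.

A hasty comparison could credit the diet with changes that happened in the tube. Two hours on ice can leave mouse blood with plasma arginine below 20 µM and ornithine above 150 µM, even after a clean draw, probably through arginase activity. That loss of roughly 80% would swamp a dietary decrease of about a quarter.

A second operator will therefore centrifuge each tube immediately, quick-freeze the plasma for storage at −80°C, and log the time from draw to freezing. The core will deproteinize promptly on thawing, since plasma also contains arginase.

Before averaging, we will inspect each mouse's values and calculate arginine/(ornithine + citrulline). We expect about 0.8 on chow and perhaps 0.5 on high fat. Ratios below 0.1, or very low arginine with high ornithine and a preserved sum, will prompt a handling review. We will replace compromised samples through a new collection, because uneven losses rule out a correction factor.

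Evidence for this artifact is preliminary. Any proposed delay must first be compared with immediate separation, using split blood from several mice per diet.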